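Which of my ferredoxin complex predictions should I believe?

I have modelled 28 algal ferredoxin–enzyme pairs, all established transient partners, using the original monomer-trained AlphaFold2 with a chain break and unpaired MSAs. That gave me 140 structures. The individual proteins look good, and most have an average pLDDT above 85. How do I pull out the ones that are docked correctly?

Use interface energy. Your high averages mostly show good folding, and even interface pLDDT or pTM confuses approximately right poses with wrong ones more often than energy does. First remove clashes using Rosetta FastRelax, constraining backbone and side chains to the input coordinates with ramping disabled. Then run InterfaceAnalyzer with REF15 and sort the whole set by cross-interface energy, lowest first. Anything at roughly −16 Rosetta units or lower is probably correct. Results vary among groups, so use solved electron-transfer complexes to test that cutoff and whether energy really beats confidence for you.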